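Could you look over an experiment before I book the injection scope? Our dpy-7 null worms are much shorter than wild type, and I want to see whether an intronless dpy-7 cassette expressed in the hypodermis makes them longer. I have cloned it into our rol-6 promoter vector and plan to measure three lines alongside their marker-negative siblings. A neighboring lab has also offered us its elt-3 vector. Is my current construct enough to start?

Yes, inject what you have. I would choose elt-3 if you were supplying a Smad, since rol-6 can then fail alone despite adding rescue alongside pharyngeal expression. Your cassette, however, makes a cuticle collagen, which is just what a collagen promoter is suited to deliver. You need neither recloning nor pharyngeal mixes.

Pick fluorescent larvae to found your lines, measure age-matched adults once all are laying, and divide each transgenic mean by its sibling mean. Driver performance is not consistent across labs, so verify yours against a genomic dpy-7 control.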